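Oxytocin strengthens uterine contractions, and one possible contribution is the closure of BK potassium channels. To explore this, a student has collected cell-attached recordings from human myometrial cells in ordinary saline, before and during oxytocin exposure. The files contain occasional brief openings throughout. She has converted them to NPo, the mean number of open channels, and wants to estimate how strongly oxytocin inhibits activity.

Consider what generates each opening. Calcium promotes it, while any inhibitory receptor signal makes it less likely. If oxytocin's calcium release multiplies activity by A, and inhibition removes a fraction h, the observed after-to-before ratio is roughly R = A(1 − h).

One ratio cannot determine two unknowns. An unchanged record fits either no effect or tenfold activation combined with 90% inhibition.

A useful design must therefore make A equal one, supply enough openings to count, and keep signaling intact. Calcium removal fails the second requirement and, by inference, could fail the third, since some signaling enzymes need calcium. Sustained high calcium can satisfy all three.

She should apply 1 µM ionomycin in saline containing 1.8 mM calcium, record until successive segments agree, and then introduce oxytocin without withdrawing ionomycin. Now h = 1 − NPo(both)/NPo(ionomycin alone).

Transfer to myometrium is an assumption. She should check for constant calcium by imaging, voltage shifts by unitary amplitude, and rundown with vehicle. Even then, h applies only at the imposed calcium level.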